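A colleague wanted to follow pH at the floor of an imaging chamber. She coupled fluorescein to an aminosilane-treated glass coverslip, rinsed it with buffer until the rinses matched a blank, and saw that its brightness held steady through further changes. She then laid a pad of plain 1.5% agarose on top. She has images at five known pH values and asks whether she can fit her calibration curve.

**Review:** She can go ahead. Clean rinses mislead when agarose itself has been labeled, because the gel can retain unreacted dye through weeks of aqueous washing. That calls for dissolution in DMSO, precipitation and overnight soaking in acetone, and a photobleaching recovery check in the recast gel. Here the dye was coupled to nonporous glass and rinsed before any agarose arrived, so no gel was present to retain the excess. Ordinary rinsing is appropriate. She should subtract background and fit intensity against pH as usual.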